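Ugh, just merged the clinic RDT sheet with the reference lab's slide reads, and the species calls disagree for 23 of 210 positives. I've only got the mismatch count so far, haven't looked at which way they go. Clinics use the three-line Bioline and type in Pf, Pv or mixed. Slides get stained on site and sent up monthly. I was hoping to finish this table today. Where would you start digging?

I'd start by cross-tabulating RDT call against slide call, then splitting the 23 by clinic. My bet is that many are RDT mixed, slide Pf. On the Bioline with three test lines, two are for falciparum (HRP2 and Pf-pLDH), and that pair is easily entered as mixed. Check the box, because if your three lines include the control, you may have Pf/Pan, which sets a similar trap, or Pf/Pv, which doesn't. Ask staff what they'd enter for two test lines, and recode only where photos or line records support it.

If they run the other way, RDT Pf and slide mixed, the likely cause is vivax too sparse for the Pv line, so look at the densities. RDT mixed with slide Pv suggests either scanty falciparum or HRP2 lingering from an earlier infection. Check for treatment in the previous month or so.

RDT Pf with slide malariae or ovale may be cross-reaction, since both can trigger the Pf-pLDH line alone on the P.f/P.f/P.v kit. This may not hold everywhere, so check any line records against the slides, and code that pattern as malaria, species unresolved.

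Straight Pf/Pv swaps point first to entry or merge errors, so check duplicate IDs and compare those rows with the register. If mismatches cluster in one clinic's monthly batch, ask the lab about slide quality, since poor staining hides the stippling that helps identify vivax. Fresh working Giemsa at pH 7.2 usually fixes that.

You can still finish today. Correct proven clerical errors, report agreement (currently 187 of 210, or 89%), and list the rest as discordant by direction. Those can go for a blinded second read afterwards, with PCR as the tiebreaker if blood was kept.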